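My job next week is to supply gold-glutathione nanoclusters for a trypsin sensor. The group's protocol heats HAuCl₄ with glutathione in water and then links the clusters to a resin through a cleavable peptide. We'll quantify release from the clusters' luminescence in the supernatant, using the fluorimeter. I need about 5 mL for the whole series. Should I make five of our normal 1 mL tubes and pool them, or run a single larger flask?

A luminescence reading comes from light that the clusters themselves emit, with no substrate being turned over. That settles whether I need to touch the chemistry before choosing a vessel.

If we were detecting released clusters with TMB and peroxide and needed sensitivity, I would add NaOH before heating. Growth at pH 10 gives around 30 times the catalytic rate of growth at this protocol's natural pH of about 2. But that figure describes catalysis and tells me nothing about brightness. Our only readout is the fluorimeter, so the existing recipe is the right one.

What remains is an ordinary question of scale. A flask would heat and mix differently from our tubes, and I'd have to check that it gave the same product. Five tubes fit in the heated shaker together, and pooling gives me one uniform stock for the series. I can record an emission spectrum from each first to catch any pipetting mistake.

I'll run five tubes by the group's protocol, with no added base, and pool those whose spectra agree.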